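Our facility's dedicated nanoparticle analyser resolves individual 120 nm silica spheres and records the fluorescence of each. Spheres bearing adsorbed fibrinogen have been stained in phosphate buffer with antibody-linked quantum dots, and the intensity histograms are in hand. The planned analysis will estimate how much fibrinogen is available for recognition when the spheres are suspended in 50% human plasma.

The estimate will come from fresh probe titrations in fibrinogen-depleted 50% plasma, read unwashed, with the plateau compared against buffer. Expect roughly 5–20% of the buffer signal, probably because loosely bound proteins screen epitopes. Resolving single spheres cannot remove that effect. Evidence for this range is limited, so we will measure our own ratio.

Plasma-exposed spheres will also be washed and stained in buffer to test epitope retention, and prestained, washed spheres read in plasma to test optical interference. Full signal in both, with negligible free fibrinogen, indicates hindered binding.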